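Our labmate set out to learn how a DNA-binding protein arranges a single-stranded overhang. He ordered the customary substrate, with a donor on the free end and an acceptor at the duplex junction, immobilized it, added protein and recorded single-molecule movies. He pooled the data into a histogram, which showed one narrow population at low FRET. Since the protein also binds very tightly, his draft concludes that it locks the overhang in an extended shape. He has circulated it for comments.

The conclusion goes beyond the measurement. A tightly bound complex can still move, and an overhang can curl toward a patch of duplex that lies away from the one acceptor he used. The blind spot follows from E = 1/[1 + (r/R0)^6], with r the distance between dyes and R0 the Förster radius. If R0 is about 5.4 nm, a 3.7 nm gap reads 0.9, whereas a 5.8 nm gap reads only 0.4.

The essential revision is to add two substrates, with acceptors approximately four and eight base pairs into the duplex and the donor unchanged. A move of four to five base pairs means about 1.5 nm of travel and almost half a turn, enough to change the apparent motion greatly. He should run both beside the original under the same conditions, as farther in is not always better.

Next, he should measure each substrate without protein and establish its bound baseline, so that a shift caused by placement is not mistaken for movement. He should then read hundreds of single traces acquired at ten frames per second or faster, because pooling buries short events. Even a good position may leave many molecules looking still.

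For each placement, he should give the dynamic fraction and plot FRET from the dynamic traces. The broadest reproducible range identifies the substrate for kinetics, and the highest FRET suggests where the tip comes nearest. That location is rough, since a dye's orientation and surroundings change with its site.

Finally, he should check that spikes outlast removal of free protein, that they do not vary with its concentration, and that competitor DNA does not displace it. Spikes exceeding the folded bare DNA value weigh against mere refolding, and a label on the protein would help further.

Experience with this effect rests on a single system in vitro, so his quiet signal is no proof of hidden loops. For now, the draft should say that the labeled sites showed no close approach at his time resolution, leaving other contacts open.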